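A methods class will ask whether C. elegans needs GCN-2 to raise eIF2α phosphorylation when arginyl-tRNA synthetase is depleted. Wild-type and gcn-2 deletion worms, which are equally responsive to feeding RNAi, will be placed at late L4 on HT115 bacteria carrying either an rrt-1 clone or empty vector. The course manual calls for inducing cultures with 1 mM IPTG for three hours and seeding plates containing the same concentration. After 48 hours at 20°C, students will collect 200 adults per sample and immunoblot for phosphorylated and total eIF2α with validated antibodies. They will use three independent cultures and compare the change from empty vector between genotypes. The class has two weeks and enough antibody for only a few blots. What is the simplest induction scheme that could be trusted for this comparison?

We need enough knockdown to leave arginine tRNA uncharged, without the procedure raising eIF2α phosphorylation by some other route, so let's see where the manual's scheme might fail us.

Could full induction be too harsh? Losing a synthetase can arrest larvae, which would leave us comparing different stages, but we start at late L4 and collect adults. Could the mutant simply get less knockdown? We know that the strains respond equally to feeding RNAi, and we can seed plates for both from each culture. Severe depletion might also engage the other eIF2α kinase, PEK-1, but a rise persisting in the mutant would be part of our answer.

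What about the IPTG itself? We have no good reason to expect 1 mM to stress worms over two days, and the empty-vector animals get the same exposure. Induction does burden the bacteria and can thin the lawn, but the control also makes T7 polymerase and a short transcript, and both genotypes eat the same preparations.

Food supply is harder to dismiss. Over 48 hours our adults will produce many hungry larvae, probably more on empty vector than on rrt-1. If those lawns run out, starvation could raise phosphorylation in the controls and hide the response. That risk calls for ample bacteria, though, and gives us no reason to alter the IPTG.

Could we drop the liquid induction or titrate the dose? Induction on plates alone often works, but we would save only three hours, and with 48 hours to deplete an existing enzyme we want double-stranded RNA available from the start. A titration would consume antibody needed for our 2 genotypes × 2 treatments × 3 cultures = 12 samples. A rise in wild type will itself show that knockdown was sufficient, and without one we would draw no conclusion about GCN-2.

So we should follow the manual, inducing both clones with 1 mM IPTG for three hours and seeding onto 1 mM plates, generously enough that food remains at harvest. We can be quite confident in that scheme, and fairly confident that phosphorylation will rise in wild type and change little in the deletion.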